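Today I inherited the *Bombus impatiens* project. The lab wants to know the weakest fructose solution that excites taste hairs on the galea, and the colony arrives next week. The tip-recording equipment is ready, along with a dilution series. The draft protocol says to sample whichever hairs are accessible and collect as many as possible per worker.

My first job is to learn which hairs stay quiet in water. In *B. terrestris*, A-type hairs 4–6 from the tip respond more to water than 1–3, so thresholds should come from 1–3. That knowledge covers just one subspecies, and I can't assume the numbering transfers.

Why not record everything and correct later? Water spikes might be indistinguishable from the main sugar neuron's here too, making trace fructose seem detectable. And if solutes switch water firing off, the blank overstates the background during stimulation. Subtracting it could cost me nearly a whole water response's worth of real spikes. A fixed offset for position has the same flaw.

So I'll map every accessible position with demineralized water in pilot bees. I'll follow with a lactose series, checking that it is nonstimulating in this species, to watch how the background changes. Then I'll write the quietest positions into the protocol before seeing fructose data and use them in every worker. My threshold will be the lowest concentration significantly above water on those hairs, corrected for multiple comparisons.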